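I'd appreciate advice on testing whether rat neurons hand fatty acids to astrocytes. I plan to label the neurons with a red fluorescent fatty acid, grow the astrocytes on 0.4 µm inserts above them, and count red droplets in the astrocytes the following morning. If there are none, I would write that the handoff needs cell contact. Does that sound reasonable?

The detail I notice is that your only contact-free route runs through 0.4 µm pores. Such inserts can miss label that conditioned medium delivers from neutrophils to dormant colorectal cancer cells. That observation is qualitative, has no settled explanation, and may not carry over to neurons, so check directly. Give separate astrocytes unfiltered medium from washed, labeled neurons. Include the final wash and probe-only medium, check neuronal viability, and verify uptake with an isotope-labeled fatty acid, since dye or debris could mimic transfer. Hold off on claiming a contact requirement until that comparison is done.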